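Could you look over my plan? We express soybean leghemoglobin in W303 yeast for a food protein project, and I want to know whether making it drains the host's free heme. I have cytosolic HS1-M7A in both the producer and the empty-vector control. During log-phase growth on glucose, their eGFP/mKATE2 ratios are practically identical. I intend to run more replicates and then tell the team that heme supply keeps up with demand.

Hold that conclusion, because M7A was probably almost empty already. Its familiar 20-50% occupancy comes from S288C strains with defective HAP1. W303 has functional Hap1 and much less free heme, without being deficient.

Repeat with HS1, which should start near 70% and have room to fall. That expectation rests on limited baseline data, so first read both sensors in your control. Calibrate each strain using heme-depleted cells and permeabilized, hemin-saturated cells, then compare (R − R_empty)/(R_full − R_empty), where R is your ratio. More M7A replicates cannot supply the missing range.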